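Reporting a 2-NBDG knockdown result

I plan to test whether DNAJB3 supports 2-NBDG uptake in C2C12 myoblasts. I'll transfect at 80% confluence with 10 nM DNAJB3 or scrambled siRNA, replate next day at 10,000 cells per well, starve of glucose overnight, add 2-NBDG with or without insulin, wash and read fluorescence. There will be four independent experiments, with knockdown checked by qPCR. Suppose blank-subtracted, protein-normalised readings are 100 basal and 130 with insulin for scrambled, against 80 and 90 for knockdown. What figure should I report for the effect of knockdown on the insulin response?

Let's put the four numbers on the board. Insulin takes scrambled cells from 100 to 130, a gain of 30, and knockdown cells from 80 to 90, a gain of 10. Comparing 90 directly with 130 gives a 31% fall, but that mixes the lower baseline with the smaller response. We want the difference between the gains.

Could the lower baseline explain it all? If knockdown simply scaled every reading by 0.8, we would expect 104 with insulin. We have 90, so the response is smaller in proportional terms too: 12.5% stimulation against 30%.

We might worry that myoblasts have less GLUT4 and respond more weakly than myotubes. But our question is about myoblasts, and the controls show a response in those very cells. Differentiation could change the size of the effect in muscle without changing what we measured here.

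We should also ask what the fluorescence represents, since 2-NBDG can enter cells independently of glucose transporters. A background component that insulin does not affect cancels when we subtract basal from stimulated readings, even if it is large, although it would dilute the fold changes. That favours the absolute increment, and means we should call the result 2-NBDG uptake without claiming to have measured GLUT4 transport.

We would report that DNAJB3 knockdown reduced the insulin-induced increment in 2-NBDG uptake in C2C12 myoblasts by about 67%, from 30 to 10 units, a difference of 20 units where scrambled basal is 100. Alongside it we give the 20% lower basal uptake and the fold stimulations, 1.30 and 1.13. We calculate the difference in increments within each of the four experiments and put the confidence interval on that, since it is the siRNA-by-insulin interaction and the means alone cannot tell us its precision.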